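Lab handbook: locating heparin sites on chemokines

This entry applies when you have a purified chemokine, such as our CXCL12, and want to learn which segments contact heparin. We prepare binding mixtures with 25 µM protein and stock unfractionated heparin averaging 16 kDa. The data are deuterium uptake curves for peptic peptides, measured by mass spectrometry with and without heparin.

Uptake differences arise when binding slows exchange. Long chains also cluster proteins, so even equimolar heparin can protect everything and destroy coverage.

1. Start with five proteins per chain to limit clustering. Heparin (mg/mL) equals protein (µM) × chain mass (kDa) / (1000 × ratio), here 0.08.
2. Label 2:1 and heparin-free samples alongside, because results vary between laboratories and need checking.
3. Include a 20-second exposure, because local protection may fade later.
4. Keep the least heparin giving reproducible, localized protection and good coverage, since more can obscure the site.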